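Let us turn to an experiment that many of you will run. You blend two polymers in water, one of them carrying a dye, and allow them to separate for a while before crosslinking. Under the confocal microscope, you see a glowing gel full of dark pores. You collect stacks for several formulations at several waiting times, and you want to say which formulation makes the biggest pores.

Look inside those pores first. As they grow, they can swallow droplets of glowing matrix. A distance transform treats each droplet as a wall, so even with perfect segmentation, one central speck can halve your diameter. If only one formulation does this, you will discover a difference that isn't there. So copy your mask, find matrix islands completely surrounded by pore in 3D, relabel them as pore, and measure again. That fix has had little testing, so check it by hand, wall to wall, ignoring droplets. Where droplets and walls are inseparable, report the manual values and say so.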